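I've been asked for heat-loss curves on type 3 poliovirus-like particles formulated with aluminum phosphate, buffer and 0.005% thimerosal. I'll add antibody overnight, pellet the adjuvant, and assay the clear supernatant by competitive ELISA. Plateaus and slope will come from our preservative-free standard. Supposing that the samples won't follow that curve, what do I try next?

Aluminum particles fouling the wells would be the obvious worry, but they are pelleted beforehand. What matters is the dissolved material that survives this cleanup and is missing from my standard. Such leftovers can quiet a detector. Peptides desalted for mass spectrometry can still carry detergents and polymers, which probably suppress their signals.

Here the leftover is thimerosal, and spinning harder won't remove it. Because faint wells are scored as antigen-rich, forcing the fit could exaggerate potency and cost me the losses I'm looking for.

Thimerosal can reduce the maximum optical density and change the slope without any heating, with damage to coating antigen or antibody the suspected reason. My next step is therefore a different reference: unheated vaccine kept at 4 °C, matching in antigen, adjuvant, buffer and thimerosal. I'll dilute it identically in the same run, fit it freely, and impose its plateaus and slope on that formulation's heated samples. Before trusting their midpoints, I'll confirm that they follow its shape and that known dilutions recover at 80–120%.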